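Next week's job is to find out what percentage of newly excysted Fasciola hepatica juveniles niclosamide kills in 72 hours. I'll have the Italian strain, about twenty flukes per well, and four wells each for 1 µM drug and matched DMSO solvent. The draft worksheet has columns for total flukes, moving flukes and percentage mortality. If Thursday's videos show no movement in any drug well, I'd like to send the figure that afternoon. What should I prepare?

I need dyes ready, because the videos cannot fill that last column. Niclosamide stops cultured juveniles of this very strain completely while most still stain alive on day three. Writing 100% would badly exaggerate the kill.

On Monday I'll add killed-control wells, starting with 40 µM triclabendazole for 72 hours. On Thursday I'll go directly from filming to three washes with phosphate-buffered saline at 37°C. Then I'll stain in 60 µL per well with fluorescein diacetate at 0.5 µg/mL and propidium iodide at 4 µg/mL, keep the plate dark at 37°C for 20 minutes, and photograph both channels.

The worksheet needs columns for green-only (active enzymes, viable), red-only (damaged membranes, dead) and ambiguous. Unless DMSO flukes are green and killed controls red, I'll sort out the staining before quoting survival.

Whether still, green flukes can recover remains an open question, so I'll describe them as immobilised but viable at 72 hours. I'll send the video result as motility inhibition and attribute deaths to niclosamide only if the red fraction exceeds DMSO across the replicate wells.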